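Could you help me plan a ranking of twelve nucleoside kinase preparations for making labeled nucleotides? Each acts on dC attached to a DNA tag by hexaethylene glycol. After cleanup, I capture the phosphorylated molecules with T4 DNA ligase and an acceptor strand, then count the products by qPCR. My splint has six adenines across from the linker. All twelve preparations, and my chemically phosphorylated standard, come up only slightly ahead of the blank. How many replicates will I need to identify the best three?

Fix capture before choosing a replicate number, because even your fully phosphorylated standard barely registers. Those six adenines probably form a stack about 29 Å long, while the linker typically spans 19 Å. Replication cannot restore the lost signal.

Reorder the splint with two unpaired thymidines, which fit that span. Even six thymidines should give tens of times more product, apparently because they loop out. Confirm the improvement with your standard on a denaturing gel. Then repeat the kinase reactions, stopping before completion, and use their new scatter to set the replicate number.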